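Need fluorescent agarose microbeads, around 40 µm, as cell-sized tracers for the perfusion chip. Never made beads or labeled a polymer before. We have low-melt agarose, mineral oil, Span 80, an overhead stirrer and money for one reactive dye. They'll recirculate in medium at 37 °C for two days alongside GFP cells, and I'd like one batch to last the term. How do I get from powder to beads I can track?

Label the agarose first, then emulsify it. I'd buy rhodamine B isothiocyanate, which is affordable, couples to hydroxyls and separates well from GFP. You'll also need to borrow a few reagents.

In a fume hood, dissolve 1 g dry agarose in 20 mL warm anhydrous DMSO. Add 10 mg dye, a few drops of pyridine and 20 µL dibutyltin dilaurate (a reproductive toxicant), then heat at 95 °C for two hours under foil. Cool, precipitate in ten volumes of ethanol, wash until the washes stop fluorescing, and dry.

Free dye can remain despite clean washes and reach your cells, so cast a little gel and bleach a spot on a confocal. If it recovers within ten minutes, redissolve the batch in DMSO, precipitate with acetone, soak in acetone overnight, dry and recheck.

Melt at 2% in PBS, starting with one part labeled to three parts plain agarose. Pour 5 mL into 50 mL oil containing 2% Span 80, both at 50 °C. Stir at about 1,000 rpm for ten minutes and check a drop, going faster if the droplets are too large. Chill on ice for 30 minutes, still stirring so they don't merge.

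Spin at 500 g, wash repeatedly with PBS containing 0.1% Tween 20, and collect the fraction between 30 and 50 µm strainers. Disinfect in 70% ethanol, rinse well in sterile PBS, and refrigerate in dark aliquots for the term.

Once set, low-melt agarose holds until about 65 °C. Do a two-day trial without cells, though, because peristaltic pumps can crush beads. If yours does, try 4% agarose or pressure-driven flow.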